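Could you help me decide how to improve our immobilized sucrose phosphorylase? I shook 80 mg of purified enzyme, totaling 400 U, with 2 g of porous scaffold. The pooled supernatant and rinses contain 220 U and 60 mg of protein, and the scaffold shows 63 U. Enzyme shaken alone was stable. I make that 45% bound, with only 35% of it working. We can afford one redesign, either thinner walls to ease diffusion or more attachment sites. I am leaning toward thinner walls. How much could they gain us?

At the present loading, they could give about 1.6 times the activity if they fully restored the bound enzyme. Your figures suggest nearly threefold because they count all 180 missing units as bound. Shaking with a carrier can inactivate enzyme that stays dissolved, and a control without carrier cannot reveal that. Base the decision on protein instead.

1. Confirm that the protein assay was blanked with buffer shaken with scaffold and that all activities were measured under the same conditions. Check for precipitate, which would be counted as bound.

2. Compare specific activities. You started at 400/80 = 5.0 U/mg and recovered 220/60 = 3.7 U/mg. Binding of a pure enzyme should leave this ratio unchanged, so a drop beyond replicate error indicates inactivation in solution.

3. Calculate yield as protein bound divided by protein offered. This is (80 − 60)/80 = 25%. Label your 45% as apparent.

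4. Calculate effectiveness as scaffold activity divided by the activity the bound protein originally had. Your 20 mg at 5.0 U/mg should provide 100 U, so effectiveness is 63%.

5. Compare the losses. Only 37 U were lost on the scaffold, and thinner walls would recover just the part caused by slow diffusion. Meanwhile, three quarters of the protein never bound, and about 80 U were lost in solution. Binding has more room to improve, so try more attachment sites first, and check that effectiveness holds at the higher loading.

6. Before paying for the redesign, repeat the loading with slower shaking. Compare both the supernatant's specific activity and the activity per gram of scaffold, currently 31.5 U/g. Gentler mixing may spare dissolved enzyme yet produce a less active catalyst.

Denaturation at the solid–liquid interface is the suspected cause of such losses, but it is unproven. Repeat both the protein and activity measurements on any new scaffold.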